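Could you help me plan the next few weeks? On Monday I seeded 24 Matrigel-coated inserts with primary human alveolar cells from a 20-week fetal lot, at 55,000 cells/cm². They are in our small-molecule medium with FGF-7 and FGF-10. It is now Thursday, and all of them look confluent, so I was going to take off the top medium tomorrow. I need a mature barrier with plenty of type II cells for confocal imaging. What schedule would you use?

Keep both chambers filled until day 14, feeding every two to three days. Type II cells accumulate after confluence and do so better submerged, so lifting tomorrow would leave you fewer. On day 14, remove the apical medium and continue the same medium below. Image on days 21–28, once air has matured the junctions and surfactant production.

These dates have limited support, so stain submerged spares on days 3, 7, 14, and 21. Track HTII-280+ cells per total nuclei and per area, and time future lifts to your lot's plateau.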